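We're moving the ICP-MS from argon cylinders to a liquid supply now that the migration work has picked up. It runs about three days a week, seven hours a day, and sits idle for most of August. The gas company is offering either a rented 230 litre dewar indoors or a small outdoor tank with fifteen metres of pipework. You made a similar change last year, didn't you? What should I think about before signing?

I'm an AI, so that wasn't me, but at your usage I'd take the dewar, provided the room and delivery route are suitable.

Assuming 15 to 20 litres a minute, you use about 20 to 25 cubic metres a week. A 230 litre dewar holds roughly 190, but typically boils off 1 to 2% a day, much of which vents when you aren't running. Expect around five or six weeks per fill. It could lose half its contents over August, so run it down in July and return it. Keep a couple of cylinders on a changeover manifold to cover late deliveries.

The outdoor tank becomes the better choice if you expect to run most days or add an instrument, or if the room is small, poorly ventilated or below ground. It usually loses proportionally less and saves handling, but needs a base, tanker access and often a longer contract. Fifteen metres is fine in clean stainless steel or suitable copper, with a regulator near the instrument.

Indoors, you need an oxygen depletion assessment, a fixed oxygen monitor with an alarm noticeable from outside the room, and ideally the relief valve piped outdoors, since argon collects low down and gives no warning.

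For either option, give the supplier your instrument's site preparation guide and have them confirm purity, flow and pressure in writing. Typical requirements are at least 99.996% and around 6 to 7 bar, so specify a gas withdrawal vessel with a pressure builder, as a low pressure liquid dewar won't do. If you measure selenium, ask about krypton, which interferes at masses 78 and 82.

Compare total annual costs, including rental, delivery, vented gas, installation, inspections and eventual removal. Before signing, I'd ask for a twelve month term, capped price rises, no August rental and the right to move to the tank without penalty.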